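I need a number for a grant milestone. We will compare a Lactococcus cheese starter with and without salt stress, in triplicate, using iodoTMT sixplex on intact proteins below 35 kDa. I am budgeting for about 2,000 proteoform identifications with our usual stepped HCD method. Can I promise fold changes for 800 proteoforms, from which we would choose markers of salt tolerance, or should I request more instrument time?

Promise nearer 300, and change the acquisition first. Your milestone depends on this product:

Number quantified = identifications × share containing cysteine × share of those with all six reporters.

For small bacterial proteoforms, assume 0.4 contain cysteine. With stepped HCD at 30/40/50%, assume only 0.25 of those are complete, because energies that produce good sequence fragments free reporters poorly from intact proteins. Your present plan therefore projects 2,000 × 0.4 × 0.25 = 200. Those ratios may be accurate, but many potential markers would go unmeasured.

Instead, give every precursor an identification scan using 25% CID and a reporter scan using 80% HCD, both as normalized energies. Allow for 30% fewer identifications and completeness around 0.6. The projection becomes 1,400 × 0.4 × 0.6, or about 340.

If you need more, use FAIMS with stepped voltages if you don't already. Gel fractionation after pooling is expensive, at roughly seven or eight times the instrument hours for twice the yield.

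These factors rest on limited evidence. Before submitting, measure both shares in a pilot pool and recalculate.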